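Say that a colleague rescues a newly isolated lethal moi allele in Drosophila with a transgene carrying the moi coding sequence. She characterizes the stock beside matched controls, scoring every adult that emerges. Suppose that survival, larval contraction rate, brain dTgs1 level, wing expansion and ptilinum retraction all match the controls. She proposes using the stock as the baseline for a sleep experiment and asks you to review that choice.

Her choice is sound. Moi and dTgs1 are encoded on one transcript, and replacing moi alone leaves an impaired baseline when the allele also depletes dTgs1, as moi^1 does. Survival in that case conceals reduced larval movement and defects in some adults.

Her rescued flies, however, have normal dTgs1, move normally as larvae, and expand their wings and retract the ptilinum as controls do. The partner is already accounted for. She should keep the moi transgene she has and begin the sleep experiment.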